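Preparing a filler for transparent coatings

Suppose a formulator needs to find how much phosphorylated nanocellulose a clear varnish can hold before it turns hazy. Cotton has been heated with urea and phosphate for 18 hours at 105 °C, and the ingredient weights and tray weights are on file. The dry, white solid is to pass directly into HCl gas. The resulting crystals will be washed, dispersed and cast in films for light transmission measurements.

Eighteen hours is too short a cure. Unwashed, undercured cotton blackens almost immediately and permanently in room-temperature HCl gas, however white it looks, and would be useless in clear varnish. Urea residues are the likely cause. Continue ventilated heating at 105 °C, plotting sample mass over initial dry solids. Stop when the linear fall and its slower tail have leveled off, slightly above 1 − (urea mass / initial dry solids). Allow two to three days altogether. Because the tolerable residue is unknown, gas a small portion first, and extend the cure if it blackens.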